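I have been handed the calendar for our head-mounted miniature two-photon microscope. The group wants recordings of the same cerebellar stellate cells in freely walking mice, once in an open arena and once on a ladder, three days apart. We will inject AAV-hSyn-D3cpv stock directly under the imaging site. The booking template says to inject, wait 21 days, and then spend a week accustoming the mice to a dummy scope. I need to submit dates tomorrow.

That template would start me on day 28, when my cells may be long gone. Changing the microscope does nothing to what the injection does to them. They should be bright by days 3–4, and may last in usable condition only to about day 6, or day 12 with mannitol.

I will work backward from cautious deadlines of day 5 and day 10. My latest start is deadline − (sessions − 1) × spacing. Without mannitol that gives day 2, which is too early. With it I get day 7, so I will book days 5 and 8 and counterbalance arena and ladder.

The dummy-scope week has to precede injection, which means an earlier headplate surgery. I will request approval for 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before the virus, and leave three days for recovery.

These timings have slender support, so I want pilot stacks every two days from day 3, with my deadline two to three days before any beading. I will also take stacks at both sessions and on day 11. Damage in fields I never imaged would argue against blaming the laser.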